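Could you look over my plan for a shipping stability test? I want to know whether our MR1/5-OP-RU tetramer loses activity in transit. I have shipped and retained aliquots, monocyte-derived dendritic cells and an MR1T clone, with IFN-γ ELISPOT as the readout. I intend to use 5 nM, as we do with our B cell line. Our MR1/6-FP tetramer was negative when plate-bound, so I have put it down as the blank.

Your blank was checked without dendritic cells. Once they are present to take it up, concentrated MR1/6-FP can activate a clone that ignores it on a plate. Also, 5 nM is thousands of times the expected half-maximal dose of 0.2–1 pM, so even badly degraded material could look intact.

Dilute both aliquots and the 6-FP tetramer in parallel from 5 nM to about 0.01 pM, and test them in the complete coculture. Make your blank the two cell types alone. Check 6-FP against it at every concentration, especially the highest, and claim ligand specificity only where the two agree.

Fit each aliquot to spots = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope, and compare the half-maximal doses with an extra sum-of-squares F-test. A higher EC50 after shipping indicates lost potency.

Should 6-FP climb, note where, then test it plate-bound, without dendritic cells, and with anti-MR1 versus isotype across doses. This behavior is unexplained and known from just one clone, so it would not by itself show that a stock has spoiled.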